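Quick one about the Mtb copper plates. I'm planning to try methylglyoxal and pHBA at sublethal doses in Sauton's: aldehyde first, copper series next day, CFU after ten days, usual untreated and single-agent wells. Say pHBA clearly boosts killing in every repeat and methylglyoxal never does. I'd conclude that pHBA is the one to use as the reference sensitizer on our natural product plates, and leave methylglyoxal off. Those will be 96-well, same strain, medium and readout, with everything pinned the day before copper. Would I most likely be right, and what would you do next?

The decision is only which compound makes a dependable positive control, so I need to ask whether anything changes between the pilot and the screen. Methylglyoxal is reactive, and the bacteria can detoxify it, so it may be largely gone before copper arrives. Its failure would therefore say little about simultaneous exposure. But the screen has the same overnight delay, which makes that failure a relevant reason to leave it off.

The cells may also metabolize pHBA, making the effective dose depend on their density and growth state. Still, clear sensitization in every repeat would show that its effect survives the delay and ordinary variation between cultures. Copper binding by the citrate and asparagine in Sauton's, and any conditioning of the medium over ten days, are likewise already included in the result. The single-agent wells cover toxicity from either treatment alone, and counting CFU avoids aldehyde interference with a viability dye.

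Could a reference well affect its neighbors? That would worry me with a volatile aldehyde such as benzaldehyde, but pHBA is a polar solid with low vapor pressure, so meaningful transfer from a sublethal solution seems unlikely. Evaporation from small wells and solvent delivered by the pins are routine plate matters, and neither gives me a reason to expect the ranking to reverse.

I think you would most likely be right. I would adopt pHBA, leave methylglyoxal off, and choose a copper concentration that kills little alone but gives a clear drop in CFU with pHBA. Then I would start the natural product plates at the pilot's inoculum density, pinning pHBA to the same final concentration alongside the library with the usual vehicle and single-agent wells.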